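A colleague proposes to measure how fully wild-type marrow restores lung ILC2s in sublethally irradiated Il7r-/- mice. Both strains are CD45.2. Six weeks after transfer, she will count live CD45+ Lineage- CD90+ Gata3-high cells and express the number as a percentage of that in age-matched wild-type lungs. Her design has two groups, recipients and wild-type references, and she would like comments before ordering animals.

**Review:** The design needs a third group, Il7r-/- mice that are irradiated but given no marrow. Without it, every cell in the gate is credited to the graft, although nothing in the panel shows where a cell came from.

The reason for concern comes from another host. Rag2-/- Il2rg-/- mice are usually considered ILC-free, yet some have a few Lineage- CD127+ Gata3-high lung cells, lacking ST2 and CD25, without any transplant. Laboratories disagree on whether these are detectable. That does not tell us what Il7r-/- lungs contain, but it is good reason to look.

1. Irradiate about three extra hosts with the recipients and harvest them on the same day.
2. Stain them beside a wild-type lung for viability, CD45, Lineage, CD90, CD127, Gata3, RORγt, ST2 and CD25, with fluorescence-minus-one controls. Judge background in the CD90 gate she will actually use, since these hosts cannot make normal CD127.
3. Collect as many events as for recipients, because a short acquisition can miss a rare population.
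4. If the gate is populated in wild type and empty in the controls, analyse as proposed and retain the control group in later cohorts.
5. If host cells appear, count them and record their ST2 and CD25 staining. Should they lack both, try requiring both on Lineage- CD127+ Gata3-high RORγt- cells, with boundaries set against the controls. This gate is borrowed from six-week Rag2-/- Il2rg-/- chimeras and needs testing in her strain. Apply it to the wild-type references too.
6. List Gata3-high cells missing either marker as unresolved, since some could be donor cells.
7. If host cells express the markers, recovery is close to background, or the unresolved cells would alter the conclusion, use labelled donors or genotype sorted cells at Il7r.

I recommend ordering the additional hosts and running the experiment with three groups.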